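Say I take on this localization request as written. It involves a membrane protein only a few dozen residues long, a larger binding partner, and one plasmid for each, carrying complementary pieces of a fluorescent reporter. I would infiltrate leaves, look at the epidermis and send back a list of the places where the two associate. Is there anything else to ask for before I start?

I'll need more plasmids. With a membrane protein this short, one pairing can glow perfectly well and still skip an organelle that the reciprocal pairing shows. Switching the tagged end can move the signal too. The two plasmids on offer would give me no warning of either effect.

So I want both fragment assignments, with the little protein tagged at each end, all imaged together with markers for the likely organelles. I also want it alone with a whole fluorescent protein at either end, at a few doses, before I cross any compartment off. I'll pick cells without hunting for overlap.

If an organelle drops out, my bet would be that a fragment is getting in the way of a targeting signal. My first try at testing that would be to mutate the suspect stretch and tag the far end, but that can wait until I see a disagreement. Anything appearing in just one configuration gets pencilled in. I'll request the extra constructs today and send back a separate list for each configuration.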